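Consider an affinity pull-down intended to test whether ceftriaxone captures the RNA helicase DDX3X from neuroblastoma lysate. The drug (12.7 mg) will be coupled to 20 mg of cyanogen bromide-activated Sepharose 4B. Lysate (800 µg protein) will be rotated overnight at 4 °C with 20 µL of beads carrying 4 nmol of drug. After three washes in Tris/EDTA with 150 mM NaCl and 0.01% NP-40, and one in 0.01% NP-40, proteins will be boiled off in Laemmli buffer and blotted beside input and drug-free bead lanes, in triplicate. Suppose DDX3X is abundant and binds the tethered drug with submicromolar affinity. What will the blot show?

Let's put the amounts side by side. We have 4 nmol of drug in 20 µL of beads, which is 200 µM within the bed, or about 4 to 8 µM across an assumed 0.5 to 1 mL of lysate. If DDX3X is roughly 0.1% of our 800 µg, we have 0.8 µg, or about 10 pmol. The drug is in roughly 400-fold excess and well above a submicromolar dissociation constant, so most available DDX3X should bind. Ceftriaxone hydrolyses slowly at 4 °C near neutral pH, and one night will barely dent that excess.

Could we lose the protein during washing? An individual complex may last only seconds, but released protein is surrounded by concentrated ligand and tends to rebind. Taking a dissociation constant of 0.5 µM, even a fully equilibrated 1 mL wash removes only about 11%, so four washes leave roughly 60%. If only a tenth of the drug were accessible, fully equilibrated washes would leave a few percent, but that is still tens of nanograms and readily blotted. Brief washes should lose less.

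Could DDX3X simply stick to the beads? It binds RNA, our washes are mild, and the final salt-free wash will not disrupt electrostatic binding. To hide the result, though, blocked drug-free beads would have to retain something approaching the hundreds of nanograms we expect from specific capture. A faint background is much more likely after three washes in 150 mM salt, and the control lane measures it directly.

We should see a clear DDX3X band at about 73 kDa in the input and ceftriaxone-bead lanes, with little or none in the drug-free lane, across all three replicates. That shows capture by the tethered drug, and competition with free ceftriaxone would be a useful next step to show that the untethered drug binds too.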